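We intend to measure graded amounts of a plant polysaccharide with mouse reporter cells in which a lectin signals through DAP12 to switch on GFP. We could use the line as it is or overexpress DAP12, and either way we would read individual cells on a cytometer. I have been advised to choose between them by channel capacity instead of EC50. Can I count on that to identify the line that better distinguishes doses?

Yes, because capacity measures exactly that. It exposes a loss that EC50 misses in U937 dectin-2 reporters, where extra FcRγ brightens and sensitizes cells but elevates the baseline and nearly halves capacity.

Each dose d produces a spread of cells over fluorescence bins g, described by p(g|d). EC50 locates the midpoint of the average response and ignores this spread. If doses occur with probabilities p(d), the joint distribution is p(d)p(g|d). With uncertainty defined as H = −Σp log₂p, your uncertainty about dose starts at H(d). Seeing a cell's fluorescence leaves H(d,g) − H(g). The information gained is therefore

I = H(d) + H(g) − H(d,g).

Maximizing over p(d) removes your arbitrary weighting of doses and gives capacity.

Estimate it from roughly 100,000 cells per line over nine or ten doses, zero included. Finite counts add a bias roughly proportional to 1/N, so resample at several sizes N and regress on 1/N. Permuted labels should yield almost nothing. Overexpress DAP12 for your assay if that line has the higher intercept, and otherwise keep the original.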